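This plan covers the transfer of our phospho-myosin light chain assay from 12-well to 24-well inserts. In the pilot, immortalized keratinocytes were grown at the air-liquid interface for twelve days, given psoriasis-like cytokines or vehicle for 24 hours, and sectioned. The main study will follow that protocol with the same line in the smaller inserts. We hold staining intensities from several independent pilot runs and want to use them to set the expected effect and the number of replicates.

The pilot will supply both the expected direction and the planning estimate. Borrowing an effect can fail when it comes from monolayers, which gain phospho-myosin light chain under these cytokines even on soft gels, while layered epidermis can lose it. Our pilot cultures were air-lifted for twelve days and are already stratified tissue, so a standard power calculation applies.

For each run, we will subtract background from mean epidermal intensity, average the fields within each condition, and calculate d = ln(treated/control). With s as the standard deviation of d and Δ as the effect to be detected, the number of runs is approximately n = 7.85 × (s/Δ)², for 80% power at a two-sided 5% level. We will choose Δ somewhat closer to zero than the pilot mean, because pilots are imprecise, and refine n using the t distribution.

Paired sections will be stained together and imaged at fixed settings. The final analysis will test mean d against zero and report the back-transformed ratio with its 95% confidence interval.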